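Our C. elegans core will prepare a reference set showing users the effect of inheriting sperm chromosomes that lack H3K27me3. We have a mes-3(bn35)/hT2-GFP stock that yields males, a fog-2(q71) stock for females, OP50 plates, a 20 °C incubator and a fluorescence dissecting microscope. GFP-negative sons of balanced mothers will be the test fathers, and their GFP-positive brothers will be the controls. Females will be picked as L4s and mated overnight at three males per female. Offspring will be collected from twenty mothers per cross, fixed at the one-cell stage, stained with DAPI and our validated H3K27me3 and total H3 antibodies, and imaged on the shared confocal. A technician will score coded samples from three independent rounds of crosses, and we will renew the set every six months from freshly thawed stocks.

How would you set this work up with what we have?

The image this set depends on is a one-cell embryo with H3K27me3 on the oocyte's chromosomes and none on the sperm's, so my main question is whether a paternal pronucleus could look blank for a duller reason. Poor permeabilization could do it, but would also dim the maternal pronucleus in the same embryo. Inaccessible or diffuse paternal chromatin would show up in the total H3 channel. If sperm chromatin simply stained weakly after fertilization, embryos from the control brothers would look the same. The design already covers each of these.

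The fathers deserve a thought, since homozygous sons of balanced mothers start life with maternal MES-3. That supply supports their fertility, and both it and the mark should be heavily diluted by the germline divisions preceding sperm production. I would expect little or no signal in their sperm. I cannot be certain the loss is complete, but the coded scoring measures exactly that, so breeding a further generation with compromised fertility seems unwarranted. Nor is the oocyte's own enzyme likely to erase the contrast, as it should mainly maintain existing marks at this early stage.

Parentage is secure because fog-2 females picked as L4s are virgins and make no sperm. A misidentified father or a rare balancer recombinant could contribute embryos of the wrong class, but is unlikely to dominate twenty mothers in each of three rounds. Renewal from frozen stocks also limits the opportunity for balancer breakdown to spread.

I would set it up as written, sorting brothers by pharyngeal GFP, mating overnight at 20 °C, and taking both crosses through your staining and coded scoring. Users should see both parental chromosome sets marked in the controls and only the maternal set marked in the test embryos, with DAPI and total H3 present throughout.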